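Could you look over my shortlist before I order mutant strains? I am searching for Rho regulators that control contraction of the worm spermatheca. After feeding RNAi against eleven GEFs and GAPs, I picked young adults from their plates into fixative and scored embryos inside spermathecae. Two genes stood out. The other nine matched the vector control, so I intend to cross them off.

Film ovulations in live, immobilized worms before crossing off any of the nine. A knockdown can give ordinary counts in animals that crawled until fixation and still fail most transits when restrained. Body movement may help squeeze embryos out, though this is unproven and nobody knows how often genes are missed.

Pursue your two hits now. For the rest, mount young adults on 5% agarose with 0.05 µm polystyrene beads and record the first ovulation. Discard a gene only if completion and timing also match controls mounted alike. Anything unfilmed stays unresolved.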